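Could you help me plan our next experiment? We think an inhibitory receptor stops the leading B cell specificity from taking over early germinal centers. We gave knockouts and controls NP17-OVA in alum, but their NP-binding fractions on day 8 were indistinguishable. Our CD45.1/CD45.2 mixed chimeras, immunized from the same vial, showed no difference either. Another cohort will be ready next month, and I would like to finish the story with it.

Both experiments used 17 NP per OVA, which makes NP so dominant that your phenotype could disappear. The chimeras also test mutant against wild type, a separate question.

Prepare roughly NP3-OVA and NP9-OVA. Confirm in wild-type mice that OVA leads with the first and NP with the second, with both populations measurable. Then split next month's cohort between them, stain for NP and OVA on day 8, and compare each mouse's dominant-to-subdominant ratio across genotypes. Your hypothesis predicts that knockouts exaggerate whichever specificity normally leads, so look for opposite shifts.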